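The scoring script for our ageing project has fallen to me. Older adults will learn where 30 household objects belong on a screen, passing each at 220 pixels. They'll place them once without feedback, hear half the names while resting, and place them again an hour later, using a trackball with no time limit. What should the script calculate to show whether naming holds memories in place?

Slow responding would be the obvious concern in this group, but nothing is timed. I'm more struck by the gap allowed between what we teach and what counts as learned. Errors that go unchallenged tend to persist, and a prompt with no answer in it probably reinforces the learner's own account. Scoring against the teacher's account can then obscure what was preserved.

Suppose someone puts the keys 140 pixels left of their place, and later 48 pixels lower. Error rises to 148, so subtracting baseline leaves just 8. Naming could prevent such slips and I might still report that it does little.

The script will therefore calculate drift, sqrt((x2 − x1)² + (y2 − y1)²), between the first and second placements, as well as final error from the taught location. It will discard baseline errors over two standard deviations above each person's mean and match named and unnamed objects on baseline error. Before comparing them, it will check that pooled drift averages less than error for most people. If that fails, I'll rely on error. Otherwise, unnamed minus named drift will be the main result, with accuracy printed next to it.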